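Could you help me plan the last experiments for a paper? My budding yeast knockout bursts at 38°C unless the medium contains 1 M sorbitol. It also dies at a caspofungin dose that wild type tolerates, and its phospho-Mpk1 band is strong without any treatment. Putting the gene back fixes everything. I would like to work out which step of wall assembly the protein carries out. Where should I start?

Start by establishing whether the wall is weak at all. A cell swollen with glycerol reinforces its wall against the pressure. Sorbitol offsets that pressure, heat adds stress, and caspofungin prevents reinforcement, which would give everything you see. Restoring the gene would cure either problem.

First, wash log-phase mutant and wild-type cells and suspend them in water at an A600 near 0.7. Add Zymolyase 20T to 150 µg/ml and plot A600(t)/A600(0), with enzyme-free samples to reveal lysis from water alone.

Next, assay intracellular glycerol in unstressed cultures, normalized to density, with fps1Δ as the positive control.

Finally, delete GPD1 and GPD2 together in your knockout, since removing just one may not suppress. Recheck lysis, caspofungin sensitivity and Mpk1.

Pursue wall assembly if digestion is fast, glycerol is normal and the phenotypes persist. Turn to glycerol homeostasis if digestion is slow, glycerol is high and the phenotypes ease. Insist on agreement, because real wall mutants can remodel and resist the enzyme. For now, your draft can claim constitutive cell wall stress.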